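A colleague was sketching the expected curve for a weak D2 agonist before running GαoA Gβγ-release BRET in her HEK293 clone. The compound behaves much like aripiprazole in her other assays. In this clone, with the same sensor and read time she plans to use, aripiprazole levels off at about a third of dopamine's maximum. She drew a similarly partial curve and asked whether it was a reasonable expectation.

Keep the partial curve and run the experiment as planned. When D2 couples very efficiently to GαoA, spare receptors let even weak agonists saturate the sensor, and the right prediction is 95-100% of dopamine's maximum. Aripiprazole would then reach full height too. Here it reaches only a third under identical conditions, so a similar agonist should also be partial, and its plateau will reflect its efficacy. Leave the fitted maximum free. Reports of saturation vary between laboratories, so keep dopamine and aripiprazole on the plate to confirm that the clone behaves as before.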